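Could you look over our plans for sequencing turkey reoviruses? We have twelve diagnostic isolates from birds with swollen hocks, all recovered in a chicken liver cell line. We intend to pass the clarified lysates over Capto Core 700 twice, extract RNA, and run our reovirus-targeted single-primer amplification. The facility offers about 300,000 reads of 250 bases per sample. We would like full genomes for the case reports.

Reads from such cultures come from whatever RNA survives cleanup and gets copied, and most of it belongs to the cells. Bulky host RNA probably escapes the resin alongside the virions, and targeted amplification is too unselective to exclude it. Field isolates of chicken reovirus typically end up only 1–5% viral, although an adapted laboratory strain can look excellent.

Add ribosomal RNA depletion between extraction and cDNA synthesis. Choose chicken probes, since the cells determine the background. Anneal DNA probes against 18S, 28S and mitochondrial RNAs, cut the hybrids with RNase H, clear the probes with DNase I, and bead-purify. Viral reads then usually form the majority.

For 200× coverage, divide 200 × 23,500 by the product of read length, filter pass rate and viral fraction. If two-thirds pass, your allocation suffices at 10% viral, but at 2% you would need 1.4 million reads.

I am extrapolating to turkey isolates from sparse evidence, so measure the host and viral shares in a few first. Confirm ten well-covered segments before reporting any genome.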